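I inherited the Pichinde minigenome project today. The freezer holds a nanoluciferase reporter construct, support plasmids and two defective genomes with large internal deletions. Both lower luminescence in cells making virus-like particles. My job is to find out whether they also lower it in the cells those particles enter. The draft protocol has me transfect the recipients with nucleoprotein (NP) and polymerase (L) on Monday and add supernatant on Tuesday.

Monday's transfection worries me. If these genomes compete for scarce NP and L, supplying plenty could erase the effect I am looking for. With Tacaribe virus, helpers brighten targets while largely hiding interference, despite reduced minigenome packaging. That evidence is narrow and Pichinde may differ, so I need both target conditions.

I'll keep the reporter near natural segment length and confirm that halving NP and L lowers producer signal. At 72 hours I'll divide each supernatant between untouched recipients and supplemented ones, then read them 72 hours later.

The untouched cells will decide the answer, as long as their control stands well above transfers from producers without L and drops on dilution. For each recipient type, I'll calculate signal with the defective genome over signal without it. Inhibition that disappears only with helpers would point to masking.

If untouched cells are too dim, I'll scale helpers to well area, titrate them and repeat the dilution check before believing any negative. I'll also measure both RNAs in the particles, since reduced delivery could contribute.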